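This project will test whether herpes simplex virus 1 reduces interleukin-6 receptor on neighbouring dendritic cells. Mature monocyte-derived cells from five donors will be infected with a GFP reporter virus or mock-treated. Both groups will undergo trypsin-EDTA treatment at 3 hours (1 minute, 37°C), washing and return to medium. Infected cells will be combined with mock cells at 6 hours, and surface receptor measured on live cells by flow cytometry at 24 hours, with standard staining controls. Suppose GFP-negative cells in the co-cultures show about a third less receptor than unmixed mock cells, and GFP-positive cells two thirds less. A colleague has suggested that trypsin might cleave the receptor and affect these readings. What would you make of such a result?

Trypsin can cleave surface proteins, but to explain this pattern it would have to affect the co-cultured cells more than the unmixed controls. All cells receive the same one-minute exposure and then have 21 hours to replenish receptor, so any remaining loss should be small and shared. Cleavage would not produce a reduction that tracks GFP status or exposure to infected neighbours, and the step usefully limits carry-over of surface-bound virus. Live-cell gating also keeps dead cells from lowering the readings.

If consistent across the five donors, the result supports a real reduction in surface interleukin-6 receptor, of about two thirds on infected cells and one third on their GFP-negative neighbours, as expected for a bystander effect.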